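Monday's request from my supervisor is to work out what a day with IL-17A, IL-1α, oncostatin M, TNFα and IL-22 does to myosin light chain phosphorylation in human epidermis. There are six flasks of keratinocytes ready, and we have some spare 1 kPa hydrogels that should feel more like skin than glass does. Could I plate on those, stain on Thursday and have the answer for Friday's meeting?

Friday's answer would point the wrong way. These cytokines raise myosin light chain phosphorylation in monolayers, even on soft gels, but lower it in reconstructed human epidermis at 24 hours. I can't fall back on broken junctions or nuclear YAP, since both models show them. I'll ask for two weeks plus sectioning and put the cells on inserts to stratify. Then I'll treat for a day, stain sections for the mono- and diphosphorylated forms, and base my answer on background-subtracted intensity per field against untreated tissue.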